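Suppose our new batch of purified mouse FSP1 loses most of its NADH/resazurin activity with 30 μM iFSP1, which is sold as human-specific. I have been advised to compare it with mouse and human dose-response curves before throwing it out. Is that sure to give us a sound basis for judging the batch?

Yes, reference curves show how much inhibition to expect under your conditions, although using them to prove species is unvalidated. In this assay iFSP1 inhibits purified mouse FSP1 as well as human, with IC50 values of roughly 13 μM and 0.3 μM respectively, so 30 μM substantially inhibits both. Titrate it against verified enzyme from each species, normalize the initial rates to DMSO, and fit against log concentration. Run your batch under the same conditions as the mouse reference. Expect it to follow that curve, and keep it when it does.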